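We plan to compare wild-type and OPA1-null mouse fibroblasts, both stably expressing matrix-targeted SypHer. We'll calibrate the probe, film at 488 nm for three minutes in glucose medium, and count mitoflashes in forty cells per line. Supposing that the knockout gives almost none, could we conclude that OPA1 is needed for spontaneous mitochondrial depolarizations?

You would be counting one event by way of a second that it triggers, in cells whose machinery you have altered. Whenever cells have to generate the signal, a manipulation can change that step and leave the underlying process alone. Anti-androgens, for instance, can raise the signal of the viability dye resazurin in prostate cancer cultures with no rise in cell number, apparently because each cell converts more dye.

Your intermediate step is the matrix alkalinization that accompanies a drop in potential. If it fails, drops go uncounted. Fibroblasts lacking OPA1 can lose nearly all their flashes while still depolarizing about once a minute, like wild type, so you might credit OPA1 with starting events that happen perfectly well without it. Results differ between laboratories, so test this in your lines.

Load 20 nM TMRM and image it at 561 nm together with SypHer in every cell, at least once per second at 37°C. Find abrupt, reversible losses in TMRM alone, then look for a SypHer rise at the same place and onset. Report both depolarizations per minute and the fraction accompanied by a flash. Only a fall in the first would support your conclusion.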